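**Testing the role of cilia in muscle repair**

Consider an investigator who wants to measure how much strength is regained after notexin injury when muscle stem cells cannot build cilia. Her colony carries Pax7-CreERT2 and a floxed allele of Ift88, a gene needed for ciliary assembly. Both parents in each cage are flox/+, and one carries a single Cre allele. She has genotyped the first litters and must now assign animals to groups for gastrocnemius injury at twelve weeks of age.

The customary choice is to count Cre-positive flox/+ mice as controls, but this assumes that one Ift88 copy is enough. In adult muscle stem cells, deleting one copy can diminish both ciliation and regeneration. Such mice pull the control average toward the knockout.

When they form a fraction p of controls and carry a fraction h of the knockout deficit, only (1 − ph) of the effect remains. This cross gives p = 2/3, so heterozygotes lying midway would hide a third of it. Although pooling triples the control group, it costs power once h passes about 0.3.

Begin, therefore, by defining controls as Pax7-CreERT2/+; Ift88 +/+ and knockouts as their Cre-positive flox/flox littermates. Treat both with tamoxifen. Omit Cre-positive heterozygotes or study them separately. Cre-negative flox/+ mice have two working copies, but they leave Cre effects uncontrolled.

Next, size the groups from pilot data. For 80% power at 5% significance, n ≈ 16(SD/difference)². Use the difference between genotypes, since injured controls may also remain below baseline. Breed about 8n pups, because each required genotype makes up an eighth of the offspring.

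Then measure tetanic force before injury and 7 and 14 days afterward, dividing by each animal's starting value.

Finally, verify ciliation on roughly 20 isolated, uninjured fibers per mouse, in four or more mice per genotype. PAX7 identifies stem cells, FOP marks the ciliary base, and detyrosinated tubulin marks the shaft. A base alone does not count, as it persists without a cilium. Classify cilia as absent, shorter than 1 µm or longer, and compare percentages by mouse. Simply finding some cilia would miss partial loss.

The heterozygote deficit rests on little evidence and should not be assumed for other genes or cell types. Estimate it locally as h = (control − heterozygote)/(control − knockout), and do not take a nonsignificant result as permission to pool.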